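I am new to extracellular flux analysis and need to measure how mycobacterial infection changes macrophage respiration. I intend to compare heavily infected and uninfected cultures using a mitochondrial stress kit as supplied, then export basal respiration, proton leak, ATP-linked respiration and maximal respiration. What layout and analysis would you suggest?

The most important choice is where your background comes from. The kit assumes that oxygen consumption remaining after rotenone/antimycin A was constant throughout the run. With a heavy infection, prior FCCP can raise this remainder, probably through an oxidative burst. Basal respiration and leak then come out too low, and turn negative if the remainder exceeds baseline.

1. Plate twelve or more wells per condition, controls included. Follow the kit in half, and substitute vehicle for FCCP in the rest, keeping the timing identical.
2. Normalize the rates. Define each condition's background as the mean rotenone/antimycin A minimum of its FCCP-free wells.
3. Subtract this from the final baseline rate to obtain basal respiration, and from the oligomycin minimum to obtain leak.
4. Calculate ATP-linked respiration as baseline minus the oligomycin minimum. Background cancels here.
5. Calculate maximal respiration twice, subtracting either the well's own final minimum or the FCCP-free background from the FCCP peak. The true background at that peak is unknown, so report whether your conclusion changes.

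Support for this correction is still thin. Overlay both sets of raw traces to see whether your cells need it.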